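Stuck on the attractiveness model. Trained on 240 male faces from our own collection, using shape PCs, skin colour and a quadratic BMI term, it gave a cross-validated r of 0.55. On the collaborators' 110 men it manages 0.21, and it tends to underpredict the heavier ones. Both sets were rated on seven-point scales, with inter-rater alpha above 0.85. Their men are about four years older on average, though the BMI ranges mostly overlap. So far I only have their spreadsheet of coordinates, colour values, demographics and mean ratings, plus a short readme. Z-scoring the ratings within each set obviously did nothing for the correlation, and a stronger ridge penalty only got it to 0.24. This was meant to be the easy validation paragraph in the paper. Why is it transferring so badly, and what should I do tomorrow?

My best bet is that the two sets measure somewhat different things. Underpredicting heavier men suggests that their raters favour a higher BMI, because of either who they are or how the faces were shown (3D or angled views, cropping, camera distance). Young men's faces can be preferred heavier in 3D front and angled views than in frontal photographs, though that alone is unlikely to explain your whole drop. High alpha only shows agreement within each panel, and the small gain from ridge argues against simple overfitting.

Next comes a feature mismatch, which is quickest to check, so start there tomorrow. Overlay the two mean shapes with numbered landmarks, looking for a different point order or flipped axis. Align their faces to your consensus, project them onto your PCs, and use your training means and SDs, since recomputed PCs won't match your coefficients. Check colour space and units, and centre colour within each set to remove lighting offsets. Also confirm that PCA and tuning happened inside your folds, or 0.55 may be optimistic.

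Then plot ratings against BMI in both sets, and correlate the shape, colour and BMI parts of your prediction separately with their ratings. A shifted BMI peak points to raters or presentation, whereas failure of shape or colour alone points to measurement. Age is a less likely cause, which plotting residuals against it will check. Finally, cross-validate a small ridge model within their 110. Good performance means their features are informative but your weights don't transfer. If it fails too, check that ratings and coordinates are matched by ID.

Email the collaborators first thing for a few stimuli exactly as displayed, plus the landmark template, camera setup, rating question and rater demographics. If the pipeline is clean, have 20 to 30 of your raters score their stimuli. Agreement with your model implicates their rater population, while agreement with their panel implicates the stimuli or faces.

If nothing is fixable, report 0.21 (95% CI roughly 0.02 to 0.38) as limited transfer, noting any difference in format, and label any retuning, including the 0.24, as exploratory.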